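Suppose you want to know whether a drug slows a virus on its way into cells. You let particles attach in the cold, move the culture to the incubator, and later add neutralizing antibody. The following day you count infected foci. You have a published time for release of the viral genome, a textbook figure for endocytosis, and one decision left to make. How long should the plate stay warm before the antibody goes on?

Most of you will reason that uptake comes first, so the wait must be shorter than the release time. But you are measuring when antibody stops being able to prevent infection, and that depends on the antibody too.

Human astrovirus 1 reaches half-maximal genome release in roughly three quarters of an hour. Yet expect half-escape to take around an hour with a monoclonal, and perhaps two with serum. Antibody may interfere with entry already in progress, though that idea is untested. Stop too soon and your controls are nearly blank, leaving the drug nothing to reduce. Nor is a long wait always safe, since over half of bound metapneumovirus can escape within ten minutes.

So make a drug-free curve with your own virus, cells and antibody treatment. Include time zero, where almost nothing should survive, and sample from five minutes out to several hours. Divide each count by the count without antibody, and interpolate between the points on either side of one half. Test your drug at that time, against its own antibody-free wells. Slower entry will lower the fraction.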